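An unmoved peak, you might think, means a dead enzyme. But some enzymes alternately add a neutral sugar and a charged unit to a chain. On an anion-exchange column the two shifts can cancel, so short products emerge with the starting material.

Or take magnetic resonance spectra of mouse lumbar cord. The peak customarily credited to myo-inositol is probably mostly glycine, which resonates at almost the same position. Both times, one location holds several things, and we name only the one we anticipated.

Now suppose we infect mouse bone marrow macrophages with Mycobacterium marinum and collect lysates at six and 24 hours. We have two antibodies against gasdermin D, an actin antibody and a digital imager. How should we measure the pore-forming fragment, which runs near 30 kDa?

Here too, a location is all we have for a name, and anything else arriving there will join the total. Gel position replaces retention time or frequency, and another piece of gasdermin D could be our glycine. We would then overstate activation.

In mycobacteria-infected human THP-1 cells, this region can indeed hold two bands. Two different antibodies recognise both, yet only the upper matches the pore-forming fragment. For mouse cells that is just a suspicion, so we check. Treat the same kind of macrophage with LPS and then nigericin to generate the authentic fragment. Run that lysate beside infected and uninfected samples on a 12% Bis-Tris gel, far enough to separate bands 1–2 kDa apart. Keep the exposure short, and quantify only the band level with the reference.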